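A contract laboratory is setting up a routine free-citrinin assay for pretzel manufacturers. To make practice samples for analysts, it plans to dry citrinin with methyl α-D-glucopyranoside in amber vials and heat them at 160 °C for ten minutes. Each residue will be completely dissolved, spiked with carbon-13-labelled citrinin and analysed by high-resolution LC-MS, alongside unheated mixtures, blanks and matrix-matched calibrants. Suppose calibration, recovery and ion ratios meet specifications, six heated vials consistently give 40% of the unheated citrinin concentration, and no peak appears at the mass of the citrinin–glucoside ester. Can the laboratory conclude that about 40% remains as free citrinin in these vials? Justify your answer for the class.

Let's start with what we measure, which is intact citrinin in the dissolved residue relative to an unheated mixture. We need to ask whether anything could make that ratio misrepresent the free citrinin present.

Could we be missing some? The residue dissolves completely, so none is trapped in solids. The labelled standard corrects for subsequent losses and ion suppression, and calibration and recovery pass. Adding it after heating is right, because it would otherwise degrade along with the analyte. Agreement among six vials also makes a handling accident unlikely.

Could we be counting something else? A citrinin–glucoside ester might fragment in the ion source and regenerate the citrinin ion. To inflate our result, however, it would have to coelute with citrinin despite carrying a sugar, and fragment so completely that no parent ion remained. Nothing here suggests that combination. An unrelated product would have to match retention time, accurate mass and ion ratios, which is similarly implausible.

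We might also wonder about an ester hydrolysing during preparation. Ordinary esters don't generally cleave wholesale on mild dissolution, and any adduct loose enough to revert immediately would count as free citrinin in a routine extraction assay anyway.

Does the missing ester peak leave us with a problem? We can't say where the other 60% went. Heated citrinin can decarboxylate, dimerize or react further, and a conjugate might ionize poorly, so the absent peak neither identifies the products nor proves that no binding occurred. But our measurement of the surviving compound rests on its own calibration and needs no mass balance. We also aren't claiming that toxicity fell by 60%, or that real pretzels behave the same way.

The risk of materially misreading these vials is small. The laboratory can conclude that about 40% remains as free citrinin and prepare its practice samples as planned.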